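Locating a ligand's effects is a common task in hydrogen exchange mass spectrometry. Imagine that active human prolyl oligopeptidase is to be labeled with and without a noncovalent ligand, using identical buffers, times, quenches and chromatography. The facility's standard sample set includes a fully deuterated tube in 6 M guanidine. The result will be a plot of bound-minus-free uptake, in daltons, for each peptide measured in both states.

In near-neutral 6 M guanidine, this enzyme loses some peptides containing proline and alanine. That matters when their fully deuterated masses are needed for back-exchange correction. The requested plot, however, uses only differences in daltons under matched conditions. No fully deuterated mass enters it, so losses from that tube cannot affect it, whatever their cause, and an extra inhibited control is unnecessary. For each peptide and labeling time, subtract the free centroid mass from the bound one, assess the difference against replicate variation, and report it as uncorrected for back-exchange.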